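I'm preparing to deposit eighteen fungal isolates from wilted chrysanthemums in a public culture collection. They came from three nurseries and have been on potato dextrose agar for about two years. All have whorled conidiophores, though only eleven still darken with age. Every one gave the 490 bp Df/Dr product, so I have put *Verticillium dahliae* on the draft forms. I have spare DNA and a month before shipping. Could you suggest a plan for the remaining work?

Spend the month getting an ITS sequence from all eighteen, including the dark ones with the brightest bands. Df/Dr can produce that product from *Gibellulopsis nigrescens*, a similar-looking fungus with an overlapping host range, and from *V. isaacii* and *V. longisporum* A1/D1. Your evidence so far could fit more than one species, and a wrong name would pass to everyone who orders the culture.

1. Change the drafts to "presumptive *V. dahliae*; *G. nigrescens* not excluded". Keep that wording for any isolate left without a sequence.
2. Amplify ITS with the universal primers ITS1/ITS4 and sequence the products. Inspect the traces, repeat poor reads and repurify any culture that proves mixed.
3. Align the reads with authenticated references covering the ten *Verticillium* species and *G. nigrescens*. Trim everything to the same length and build a bootstrapped tree with *Gibellulopsis* as the root. Expect slight variation within *V. dahliae*. Avoid naming from the best database match, because genuine *V. dahliae* often matches records labelled *V. longisporum*.
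4. Run A1f/A1r, using known *V. longisporum* DNA as the positive control. That hybrid gives a 310 bp band, whereas *V. dahliae* gives none. You need this because its A1/D3 lineage falls with *V. dahliae* in an ITS tree.
5. Examine old plates under the microscope. *V. dahliae* makes microsclerotia, while *G. nigrescens* makes only chlamydospores, and either can darken a colony. Your seven pale isolates may simply have lost their resting structures, so their colour settles nothing.
6. Deposit as *V. dahliae* those that group with its references and are A1-negative in a valid run. Where placement is unclear, sequence actin or elongation factor 1-alpha. A clean sequence overrules the Df/Dr result.

I can't predict whether any names will change, since evidence on the cross-reaction is limited and it may depend on reaction conditions. If the collection can supply *G. nigrescens* DNA, try it with Df/Dr to see how your own assay behaves.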